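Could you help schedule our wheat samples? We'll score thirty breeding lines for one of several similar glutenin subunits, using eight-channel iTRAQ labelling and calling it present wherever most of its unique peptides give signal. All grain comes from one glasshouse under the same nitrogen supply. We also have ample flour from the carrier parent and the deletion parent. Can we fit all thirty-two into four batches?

Fertiliser effects on storage proteins would normally come up first, but your plants share one regime.

The schedule depends more on the fact that each pool will mix samples with and without the target. With tandem mass tags, a negative channel in such a pool can display about 90% of a missing protein's detected peptides, probably because other ions are isolated alongside them and reporter signals interfere. Since iTRAQ also reads reporters from pooled peptides, I suspect that it behaves similarly.

Carrier lines would then make their deleted batchmates pass your rule. With four batches, only one would contain the deletion parent, leaving three without a measure of background.

Book five batches, each with six lines and both parents. Run one first and inspect the deletion parent's channel. If it shows most of the subunit's exclusive peptides, coverage cannot indicate presence in your setup. Make calls by comparing each line's peptide intensities with that parent's in the same batch, using the carrier to show how wide the gap is. Don't carry a cutoff between batches, because the separation may vary considerably. Reserve time for genomic confirmation of representative calls and any doubtful lines.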